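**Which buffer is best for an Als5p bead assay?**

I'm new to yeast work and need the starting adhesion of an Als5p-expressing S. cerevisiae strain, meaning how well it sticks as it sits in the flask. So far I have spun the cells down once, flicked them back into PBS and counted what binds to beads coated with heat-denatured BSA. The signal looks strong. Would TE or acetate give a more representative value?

Skip the centrifuge and assay the cells in the medium they grew in. Buffer it from the start, for example with 50 mM MES at pH 5.5, then transfer the culture slowly onto your beads. Force switches Als5p into a stickier state, and a single spin plus even mild resuspension may put your signal some 70 percent above its starting level. Choosing another wash solution leaves that handling in place. Should you ever need an exchange, try it with the culture's own medium first, and require agreement with a never-pelleted sample.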